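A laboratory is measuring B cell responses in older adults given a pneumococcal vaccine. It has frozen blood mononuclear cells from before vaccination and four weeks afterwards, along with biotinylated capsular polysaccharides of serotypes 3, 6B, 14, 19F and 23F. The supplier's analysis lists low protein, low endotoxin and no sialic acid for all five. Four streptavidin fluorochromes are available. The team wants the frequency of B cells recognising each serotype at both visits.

Probe staining reflects antigen specificity only after other ways of holding the probe have been excluded. With sialylated capsules, such as those of group B Streptococcus, some B cells apparently bind through Siglecs and pass dump, decoy and dual-colour gates. Those probes call for pre-blocking with 10 µg/mL anti-Siglec-9. These five polysaccharides contain no sialic acid, so that route is absent and ordinary staining is appropriate.

The remaining background comes largely from dead cells, other cell types, aggregates and binding to dyes or streptavidin. A capsule-specific cell should take up its antigen in both colours, whereas a dye binder should take up only one. Four fluorochromes give 4 × 3 ÷ 2 = 6 pairs, enough for five serotypes and one empty pair.

1. Assign the pairs. Assemble each colour separately, gradually adding streptavidin until the polysaccharide-to-streptavidin molar ratio is 4:1.
2. Quench with 28 µM biotin. Before use, spin at 2,500 × g for five minutes to remove aggregates.
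3. Incubate cells with viability dye and Fc block in PBS for 20 minutes on ice. Wash in PBS containing 0.5% BSA and 2 mM EDTA.
4. Stain surface markers, including dump markers, for 20 minutes on ice, and wash.
5. Set aside a no-multimer control. Stain the rest with probes at about 5 µg/mL for 30 minutes on ice, and wash.
6. Gate live, single, dump-negative B cells. Count those positive for their assigned pair and negative for both other colours, then divide by all gated B cells. List cross-reactive cells separately.
7. Estimate the detection limit from the empty pair. About one per 100,000 B cells is achievable.

To confirm specificity, check that antiserum-coated beads bind only their matching probe. Also pre-incubate an aliquot with unmodified polysaccharide, starting at 100 µg/mL for 30 minutes, which should reduce only the matching serotype. Then compare each person's frequencies between visits.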